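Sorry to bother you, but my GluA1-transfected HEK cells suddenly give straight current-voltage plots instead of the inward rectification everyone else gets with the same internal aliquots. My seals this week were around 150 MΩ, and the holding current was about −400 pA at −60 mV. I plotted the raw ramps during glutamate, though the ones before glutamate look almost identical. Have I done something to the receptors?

Your receptors are probably fine, and you are most likely plotting leak. A 150 MΩ seal passes 400 pA at −60 mV, which accounts for your whole holding current, and leak is linear. Since glutamate barely changes the ramps, there is also very little receptor current.

- Fix the seals first. Use fresh, clean 3 to 5 MΩ pipettes, filtered internal and healthy, isolated cells. Aim for over 1 GΩ before break-in and less than about 50 pA of holding current.
- Check for desensitisation. GluA1 desensitises within milliseconds, so ramps miss most of the response. Pre-apply 100 µM cyclothiazide, then add 1 to 10 mM glutamate with it.
- If there is still no response, check delivery and expression. Confirm that the glutamate line flows onto the cell, then try fresh glutamate and clearly fluorescent cells, if you use a marker, 24 to 48 hours after transfection.

On your next cell, look for a clear inward current to glutamate at −60 mV before running ramps. Then subtract the average baseline ramp from the average glutamate ramp and plot the difference, which should rectify.

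If tight cells still don't respond, borrow a coverslip that works for a colleague. A response on your rig points to your transfection, while none points to your solutions or perfusion.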